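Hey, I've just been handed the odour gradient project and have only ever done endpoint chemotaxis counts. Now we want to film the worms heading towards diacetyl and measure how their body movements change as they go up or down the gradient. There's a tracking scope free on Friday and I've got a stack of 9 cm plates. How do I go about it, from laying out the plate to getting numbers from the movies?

I'd keep your endpoint assay conditions, leave out the azide, and film a few worms at a time. Treat Friday as a pilot.

1. Pick L4s on Thursday, and bring unseeded chemotaxis plates to room temperature with dry surfaces.
2. Set the scope to 15 to 30 frames per second, with about 100 pixels along each worm, and film a ruler. If that means following one animal, log the stage coordinates. A whole-plate view is good for speed and turns but usually too coarse for bends.
3. Mark an odour spot 1 cm from the edge and a start point at the centre. Record both in the tracker's coordinates, because you can't recover direction without the source position.
4. Rinse off bacteria, place the worms at the centre and wick away the liquid. Use one for a moving stage, or five to ten for a fixed view.
5. Add 1 µl of fresh 1:1,000 diacetyl in ethanol, with ethanol opposite. Close the lid and film for 20 minutes, keeping the delay constant because the gradient changes. Interleave ethanol-only plates and alternate the odour side.
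6. Extract positions and midlines with the scope's software or Tierpsy. Check head assignment, and exclude the first two minutes, collisions, and frames near the wall or source.
7. Calculate heading over one or two body undulations. Call forward runs within 45 degrees of the source up-gradient, and those beyond 135 degrees down-gradient. Compare speed, bend amplitude, bend frequency, and reversals and omega turns per minute in each class, assigning turns by the preceding heading.
8. Calculate the up-versus-down difference per plate, eventually aiming for 20 to 30 single worms, or about ten group plates, per condition over three days.

Overall bend amplitude can look flat if undulation weakens while turning strengthens. Before calling it unchanged, run principal component analysis on the pooled midline angles and split each posture into the part rebuilt from the first two components (undulation) and the remainder (turning). Then repeat step 7 with the summed absolute angles of each.

Expect the clearest effect to be fewer turns going up-gradient. If attraction is weak, check for carried-over food and try 1:100. Run your first movie through the software before filming the rest, so you catch poor lighting or lid fog while you still have the scope.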